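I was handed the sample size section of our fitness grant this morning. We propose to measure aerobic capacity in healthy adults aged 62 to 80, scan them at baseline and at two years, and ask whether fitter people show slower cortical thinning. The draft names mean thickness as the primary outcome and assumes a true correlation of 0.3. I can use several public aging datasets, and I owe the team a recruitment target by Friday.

I can't put 0.3 straight into the calculator. The observable correlation shrinks by the square root of slope reliability, so a reliability of one quarter would roughly quadruple recruitment. With two scans over two years, thickness could well be worse than that.

Does using the whole cortex rescue us? Probably not. Averaging discards true variation in thinning at about the rate it discards noise, so I should budget for an ordinary region's reliability or a little more.

I need two inputs, both longitudinally processed. For S, I'll take people with four or more scans spanning over four years, remove nonlinear age, sex and scanner effects, and find the variance of their annual percentage slopes. For E, I'll halve the variance of percentage differences between rescans days to weeks apart. Reliability is S/(S + E/T), with T the summed squared deviations of scan times from their mean.

One dataset could flatter our outcome, so I'll try several sources for each input. I'll also cost a four-year interval, since lifting T from 2 to 8 should save far more participants than changing outcomes.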